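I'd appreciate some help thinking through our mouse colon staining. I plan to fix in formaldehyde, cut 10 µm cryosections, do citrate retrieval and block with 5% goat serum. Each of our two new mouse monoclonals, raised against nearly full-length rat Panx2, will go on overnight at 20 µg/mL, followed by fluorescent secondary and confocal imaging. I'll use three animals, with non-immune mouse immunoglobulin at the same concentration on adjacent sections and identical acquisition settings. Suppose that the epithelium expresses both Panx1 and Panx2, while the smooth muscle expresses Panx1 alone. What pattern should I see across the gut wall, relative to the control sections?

A monoclonal antibody recognises a single epitope, and the fluorescent secondary marks wherever mouse immunoglobulin is present in the section. Your non-immune control therefore shows the combined background from nonspecific sticking, autofluorescence and the tissue's own immunoglobulin. Specific staining is whatever the monoclonals add to that. Rat and mouse Panx2 are very similar, so antibodies raised against the rat protein should usually recognise the mouse one.

Could they also bind Panx1? That would require the particular epitope to be conserved. The two proteins share a membrane topology but have only modest sequence identity, and much of Panx2 is a long C-terminal tail with no close counterpart in Panx1. Cross-reaction is unlikely for either clone, and less likely for both. Your sections also contain a direct check, because an antibody that recognised Panx1 would stain the smooth muscle.

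I would expect both antibodies to give clear signal above control in the epithelium, along the luminal surface and in the crypts wherever Panx2 is expressed. The muscularis mucosae and the circular and longitudinal muscle should look essentially as they do in the control sections. You may also see discrete staining in the enteric ganglia, including those between the muscle layers, since neurons can express Panx2. That is easy to distinguish from staining of the muscle fibres.

The control sections won't be completely dark. Anti-mouse secondary will pick up endogenous immunoglobulin in the lamina propria, vessels and some plasma cells, but this will appear similarly in the adjacent test sections. Comparing layer by layer, you should see Panx2-positive epithelium over smooth muscle at background level, with the same pattern for both clones in all three animals.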